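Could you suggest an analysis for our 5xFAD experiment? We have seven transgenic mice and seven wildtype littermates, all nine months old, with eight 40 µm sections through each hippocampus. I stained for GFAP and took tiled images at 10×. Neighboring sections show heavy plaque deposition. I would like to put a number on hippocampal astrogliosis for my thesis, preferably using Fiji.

GFAP in a plaque-laden hippocampus can change in two directions at once, concentrating around deposits and declining away from them. A single area fraction can therefore put clearly gliotic mice below wildtypes. Plan on two readouts.

Draw outlines for the entire hippocampus, dentate gyrus, CA and stratum lacunosum-moleculare. Binarize your calibrated 8-bit images with a common threshold and record the stained area. On those same binaries, run Analyze Particles with size 1400–Infinity µm², circularity 0–1 and Show set to Masks. Skip watershed and hole filling. Pilot that size limit and freeze it before comparing genotypes.

For every mouse and outline, calculate:

- Total coverage (%) = 100 × Σ stained area / Σ outline area.
- Clustered coverage (%) = 100 × Σ surviving area / Σ outline area.

Plot them side by side for each subregion, adjusting your tests for litter and multiplicity. A clustered increase supports focal gliosis even if the total falls. Published results differ, with totals more often rising, so verify yours with overlays and modest changes to both settings.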